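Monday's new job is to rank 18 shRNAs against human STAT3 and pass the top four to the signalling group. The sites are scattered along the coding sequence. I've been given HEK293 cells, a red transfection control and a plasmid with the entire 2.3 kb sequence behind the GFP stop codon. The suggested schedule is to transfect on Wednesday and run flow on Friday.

I should split STAT3 into separate 400–650 bp reporters and test each hairpin against its own piece. Long inserts can understate knockdown, especially far from GFP, so the existing plasmid could mislead my ranking. Friday can wait.

I'll clone overlapping fragments in the sense orientation directly after GFP's stop codon, then compare each hairpin's green/red ratio with its fragment's empty-vector control. Evidence for that size range is thin, so I'll plot knockdown against junction distance, retest weak distant sites closer in, and confirm finalists on endogenous STAT3.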